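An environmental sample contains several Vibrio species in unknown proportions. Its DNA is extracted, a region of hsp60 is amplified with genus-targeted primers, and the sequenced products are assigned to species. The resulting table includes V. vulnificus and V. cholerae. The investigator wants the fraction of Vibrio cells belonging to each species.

Both named species carry hsp60 on each chromosome, which, alongside primer affinity, may raise their yield per cell.

With cell shares p and relative yields e, read shares are r_i = p_i e_i / Σ(p_j e_j). Above-average yield therefore inflates a share. Expect roughly twofold inflation for these species near a fifth of reads, and less when they dominate.

Inverting gives p_i = (r_i/e_i) / Σ(r_j/e_j). Since copy number alone cannot determine e, measure it as r/p in an even, counted-cell mixture processed identically. Support for the expected inflation is slim, so validate against uneven mixtures.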